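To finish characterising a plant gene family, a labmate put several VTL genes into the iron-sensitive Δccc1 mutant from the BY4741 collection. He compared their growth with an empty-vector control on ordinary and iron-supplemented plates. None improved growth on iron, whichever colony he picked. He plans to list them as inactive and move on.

He should retest them in DY150 Δccc1 first, and start there next time. The yeast background can decide this assay: a VTL may restore growth in DY150, derived from W303, while showing nothing in BY4741. Picking different colonies leaves that background unchanged. He needs the same plasmids scored against empty vector on high iron, with wild-type and positive controls also in DY150. Support for this advice is narrow, so rescue is not assured, but until he checks, his negatives remain inconclusive.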